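A probe counts only the sites it can touch, so covering a target can look just like removing it. Take amyloid fibrils, the protein threads usually followed with a fluorescent dye. Grown with a certain polymer, they barely brighten the dye, though electron microscopy shows plenty. Possibly the polymer coats the grooves where the dye sits.

Or take lipids spotted on a membrane to see whether a protein binds them. Apply blocking protein first, and real binding can fade or vanish, possibly because the bulky blocker covers the small lipid heads. Both times the target stays put while the signal goes.

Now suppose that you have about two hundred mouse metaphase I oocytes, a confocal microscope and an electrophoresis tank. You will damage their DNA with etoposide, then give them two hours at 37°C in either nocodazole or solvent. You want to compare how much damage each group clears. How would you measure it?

You might reach for TUNEL, where an enzyme labels broken ends. Then the enzyme is your dye, the ends are your grooves, and any concealment will be scored as repair.

Here the likely cover is the chromosome itself. Damaged bivalents recovering without microtubules become disorganised, and TUNEL can dip below that of repairing controls with the damage still there. Treat that as probable under-detection. It takes both damage and spindle loss, so drug-only and time-zero controls can miss it. Use comet assays, where lysis removes the access problem. For each condition, calculate (recovered − undamaged)/(freshly damaged − undamaged), and compare those fractions.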